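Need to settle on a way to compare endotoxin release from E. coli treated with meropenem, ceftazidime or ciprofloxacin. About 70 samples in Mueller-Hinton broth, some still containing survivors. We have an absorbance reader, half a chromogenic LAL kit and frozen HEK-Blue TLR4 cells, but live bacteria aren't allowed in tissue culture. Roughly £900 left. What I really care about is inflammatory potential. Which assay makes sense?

I'd use the HEK-Blue TLR4 cells on sterile-filtered supernatants. They measure human receptor activation, which is closer to your question than LAL, and half a kit won't cover 70 samples with dilutions.

- Thaw the cells now and allow two or three passages.
- Spin samples at 5,000 g for 10 minutes, pass through low-binding 0.22 µm filters and freeze aliquots. Plate some to confirm sterility. Filter every sample, since filtration can remove some LPS.
- Pilot tenfold dilutions from 1:100 to 1:1,000,000, then run two or three in duplicate.
- Add 20 µL to about 25,000 cells in 180 µL, incubate overnight and read with QUANTI-Blue at 620 to 655 nm.
- Include an ultrapure E. coli LPS curve on each plate (about 0.01 to 10 ng/mL), plus untreated culture, broth, antibiotic-only and LPS-spiked controls.

Report LPS equivalents alongside viable counts taken before filtering. Avoid dividing by surviving CFU, because killing and ceftazidime-induced filamentation distort that ratio.

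Filters, LPS and detection reagent should fit within £900. Use the LAL to cross-check about a dozen samples, or your key comparisons if the cells recover poorly. If you need inflammatory activity beyond TLR4, stimulate whole blood or PBMCs with a subset and run a TNF ELISA.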